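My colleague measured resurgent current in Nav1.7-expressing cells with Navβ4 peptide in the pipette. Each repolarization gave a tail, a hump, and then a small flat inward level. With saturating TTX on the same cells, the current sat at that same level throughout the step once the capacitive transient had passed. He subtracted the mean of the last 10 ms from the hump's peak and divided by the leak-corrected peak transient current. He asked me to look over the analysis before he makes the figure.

The analysis is sound. Using the end of a step as a baseline assumes that whatever flows then was also flowing, at the same size, during the peak.

That assumption breaks when a sodium current develops during the step. In Nav1.9 with an A-type FHF, for example, resurgence peaks within a few milliseconds, while a probable window current builds over tens of milliseconds and stays. Subtracting the final level there underestimates resurgence by however much the slow current has grown since the peak.

The TTX records settle the matter for these cells. Nav1.7 is blocked by TTX, yet the final level was unchanged, so those channels contribute nothing measurable to it. The level was also constant across the step. It is a steady background, such as leak, that lies equally under the hump and under the last 10 ms.

He should keep the subtraction, multiply his ratios by 100, and plot them against repolarization voltage as planned. The legend should state which interval served as the baseline.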